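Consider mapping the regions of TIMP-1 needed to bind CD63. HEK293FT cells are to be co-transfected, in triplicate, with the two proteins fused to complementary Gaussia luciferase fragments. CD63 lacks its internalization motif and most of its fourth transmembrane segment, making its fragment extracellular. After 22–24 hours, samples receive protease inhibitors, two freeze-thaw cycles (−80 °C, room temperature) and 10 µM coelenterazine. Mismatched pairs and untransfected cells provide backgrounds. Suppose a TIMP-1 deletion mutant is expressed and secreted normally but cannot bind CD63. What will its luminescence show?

I start from what makes light: the two Gaussia fragments must meet and fold together. With CD63's fragment moved outside, both occupy the secretory lumen or extracellular space, so wild-type binding can bring them together, and the mutant loses that help.

Could crowding in the secretory pathway give a signal anyway? Overexpressed fragments will collide, but to hide the defect those encounters would have to rival binding-driven complementation. The fragments associate weakly and reversibly, and mismatched pairs estimate this contribution, provided they pass through the same compartments. I'd expect a modest background.

I also wonder about freeze-thawing, which means the reading includes intracellular complexes as well as surface ones. That limits claims about where binding happens, but it gives a non-binding mutant no new affinity for CD63, and releasing the proteins dilutes them. Normal expression and secretion already exclude a simple shortage of mutant protein.

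I therefore expect luminescence well below that of wild-type TIMP-1 with CD63, at or near the mismatched-pair level, though probably above untransfected cells. The assay should correctly report the loss of binding.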